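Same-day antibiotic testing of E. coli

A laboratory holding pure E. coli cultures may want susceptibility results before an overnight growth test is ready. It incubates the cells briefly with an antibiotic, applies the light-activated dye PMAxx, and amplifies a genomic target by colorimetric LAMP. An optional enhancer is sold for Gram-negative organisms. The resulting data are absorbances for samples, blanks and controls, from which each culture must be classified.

The signal depends on whether dye can enter a cell, and entry does not always mean death. Following ampicillin, enhancer can bring resistant cells down to the heat-killed level. Following tetracycline, susceptible cells may remain positive unless enhancer is supplied. A universal recipe can thus err in either direction while drug-free live and dead controls pass.

Qualify each antibiotic with a known resistant and a known susceptible strain. Test both, with and without drug, under three conditions: undyed, 25 µM PMAxx, and PMAxx plus 1× enhancer. Include heat-killed and no-template controls. Express absorbance as (sample − blank)/(no-template control − blank), scoring as positive anything above the no-template mean plus two standard deviations on that scale.

The deciding requirement is that the exposed resistant strain stays close to the live signal while the exposed susceptible strain becomes negative. Dye alone is the likely choice for ampicillin, and dye with enhancer for tetracycline, although the evidence is narrow and resistance mechanisms may differ. Run both exposed strains thereafter, treating failure of either as an indeterminate run. Even matched conditions miscall some isolates, so results remain presumptive until validated locally against broth microdilution.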